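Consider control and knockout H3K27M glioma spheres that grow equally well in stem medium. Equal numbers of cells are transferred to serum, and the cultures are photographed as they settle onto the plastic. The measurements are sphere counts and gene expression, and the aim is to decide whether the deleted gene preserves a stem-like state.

A sphere count is the sum of initial spheres remaining and new spheres arising. Serum drives the first term toward zero in both genotypes. The second depends on rare resistant cells and emerges after two to three weeks of death, so early counts can match despite very different regrowth capacities.

Therefore, maintain serum for at least four to five weeks, return floating cells when feeding, and count the re-emerged spheres. Measure expression separately in spheres and adherent cells, since attached controls may silence the gene. Pilot your controls, because some lines never regrow.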